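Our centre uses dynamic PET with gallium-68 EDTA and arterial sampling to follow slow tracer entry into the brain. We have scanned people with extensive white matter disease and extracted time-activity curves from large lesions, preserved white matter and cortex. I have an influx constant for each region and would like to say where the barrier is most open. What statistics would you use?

Go back to your Patlak fits and retrieve the intercepts too. For a tracer that crosses this slowly, Ki approximates permeability times vascular surface, just as it does in MRI. Cortex could come top simply by having more capillaries.

With a plasma input, the intercept approximates plasma volume, vp. Report it for every region, and graph Ki against it to verify overlap and comparable linear trends. MRI groups find conflicting directions for vp in lesions and their rims, so determine yours directly.

Next, estimate regional differences using `mmrm(Ki ~ region + vp + us(region | subject), data = d)`, and again omitting vp. Give confidence intervals for both versions and for the vp term.

Without the covariate, you are comparing tracer entry per volume of brain. With it, a remaining excess is tentative evidence of a more open barrier. Should the lesion excess go away, its vessels could still be leakier. Diseased tissue can have fewer vessels of larger calibre, which store more plasma relative to their wall area. To separate these possibilities, divide Ki by independently estimated surface.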